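**Labeled phosphopeptides in the flow-through**

Phosphopeptides labeled with tandem mass tags (TMT) can pass through Fe3+-NTA tips without being retained, and they also tend to pass through TiO2. Whenever you label before enrichment, consider whether the resin still captures them. Reusing the buffer and recovery estimate from unlabeled work can cost you sites and leave you with too little input.

The loss is easy to miss. High specificity describes only what was eluted, and reporter ratios can look normal because pooled channels are lost together.

**Why they escape**

The tag itself probably weakens retention, although leftover labeling reagents or a pool that exceeds the tip's capacity could also cause losses.

**Measuring the loss and trying a milder load**

Measure recovery with labeled material before committing scarce samples. Label half of a pilot digest and mock-label the other half. Load equal amounts of each in your usual buffer and in 0.5% acetic acid, then re-enrich the flow-throughs and washes. Compare the fraction of phosphopeptide signal that each half loses, since labeling itself changes signals and identification counts. Re-enrichment misses peptides that never bind, so for absolute recovery, compare labeled standards added before and after enrichment.

Extra loss only with TMT implicates the label or its by-products. Equal loss in both halves points to the buffer, handling or capacity.

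If labeled peptides escape from Fe3+-NTA, the first thing to try is a milder load, with 0.5% acetic acid in place of a stronger buffer such as 6%:

1. Equilibrate the tip with 0.5% (v/v) acetic acid at pH 3.0, and load the desalted pool in 0.5% acetic acid.
2. Wash with 1% trifluoroacetic acid in 80% acetonitrile, then with 0.5% acetic acid.
3. Elute with 200 mM ammonium dihydrogen phosphate, and desalt.

This procedure is suitable for six-plex TMT HeLa digests at 25 µg per channel on silica Fe3+-NTA tips. Your pilot will show whether it improves recovery, and by how much.

**Other resins, tags and labeling orders**

Check recovery first with commercial Fe-NTA kits, other loading buffers or TMTpro, and don't assume that this recipe carries over to other resins, including TiO2. When enrichment precedes labeling, or samples are label-free or SILAC, the resin never meets the tag and your validated protocol can stay.

**Choosing the loading buffer**

Keep your usual buffer if it loses little labeled material. Switch to 0.5% acetic acid if it loses less with acceptable specificity, and budget input from the labeled recovery.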